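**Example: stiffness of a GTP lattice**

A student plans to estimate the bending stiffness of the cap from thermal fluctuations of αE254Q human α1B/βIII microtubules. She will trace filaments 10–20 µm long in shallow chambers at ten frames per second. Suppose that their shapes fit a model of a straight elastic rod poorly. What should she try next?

She is measuring a collective property of many identically altered parts. Minute packing errors, recurring in step, probably grow into changes in the whole filament.

Pure αE254Q indeed grows curved and often has only 12 protofilaments. Mistaking built-in bends for thermal ones would make the cap seem too floppy, and subtracting each filament's mean shape would still leave her measuring many abnormally narrow tubes.

She should break up the repetition by assembling 20% αE254Q with 80% αE254N, at 10 µM total with 1 mM GTP. She should adjust the ratio until growth speed equals that of wild type, remembering that curvature returns above 30% Q. Stiffness is her unknown, so it must not guide the adjustment. Once normal nucleation and a predominance of 13 protofilaments independently support the mixture, she can record its fluctuations.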